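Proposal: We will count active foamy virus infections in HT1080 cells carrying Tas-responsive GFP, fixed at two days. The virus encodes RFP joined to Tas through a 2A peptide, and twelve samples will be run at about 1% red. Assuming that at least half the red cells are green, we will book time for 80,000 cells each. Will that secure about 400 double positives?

Review: I checked the assumed overlap, because a signal needing an extra step misses cells that fail it. With constitutively driven RFP, green requires Tas while red does not, and only about a tenth of red cells turn green. This booking would then be fivefold short.

That gap needs a marker that can appear without Tas. Yours is translated with it, so red cells have already passed that step, and the vast majority will be green. Inactive genomes go unmarked, which suits a count of active infections. Your 80,000 cells should contain about 800 red ones and comfortably over 400 double positives. Book the twelve samples as proposed.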